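To find out whether a protein is tethered by a lipid anchor, biochemists let it choose between detergent and water. Anchored proteins should choose detergent. Aggregated ones partly stay behind, probably with their lipid tucked inside the clump, unless they are first unfolded with guanidine. Any test that must touch a particular feature can be fooled when that feature faces inward.

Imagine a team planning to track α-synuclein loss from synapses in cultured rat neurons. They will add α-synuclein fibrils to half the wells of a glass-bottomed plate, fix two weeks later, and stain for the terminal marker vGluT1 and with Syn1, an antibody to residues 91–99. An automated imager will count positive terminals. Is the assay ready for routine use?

The treatment makes the target clump, while the readout needs one patch of it to remain reachable. That combination tends to undercount the treated samples. Syn1's patch, like the lipid, could end up inside, because it adjoins the fibril's core. Such concealment is a plausible reason why Syn1 finds so many apparently empty terminals in seeded mouse brain. Whether cultures behave likewise needs checking, or the imager may report a mass departure that never happened.

Harsh unfolding could damage the synapses being counted, so the better check is to look at another part of the protein. The team should stain sister wells, both seeded and control, with a C-terminal antibody that recognises rat α-synuclein around residues 130–140. They should outline terminals on vGluT1 alone, give each antibody a fixed threshold from its own negative control, and compare intensities before counts. True depletion should dim both stains. Terminals that vanish only with Syn1 should not be called empty.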